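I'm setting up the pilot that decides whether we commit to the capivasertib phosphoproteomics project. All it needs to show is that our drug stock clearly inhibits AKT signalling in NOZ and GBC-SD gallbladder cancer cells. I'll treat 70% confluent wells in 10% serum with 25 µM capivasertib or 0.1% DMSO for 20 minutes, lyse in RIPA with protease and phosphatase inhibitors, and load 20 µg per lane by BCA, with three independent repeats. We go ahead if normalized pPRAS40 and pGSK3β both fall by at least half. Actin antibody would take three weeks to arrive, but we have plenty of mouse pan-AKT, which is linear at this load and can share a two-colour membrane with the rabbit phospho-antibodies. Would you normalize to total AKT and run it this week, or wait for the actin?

Total AKT is a sound denominator provided the treatment does not change its signal. Capivasertib is ATP-competitive and typically increases AKT phosphorylation at Thr308 and Ser473 while blocking the kinase. That would confound a phospho-AKT readout, but the readouts here are downstream substrates, and a pan antibody detects AKT in either state. Any slight mobility shift is covered by quantifying the whole band. Feedback could alter AKT abundance over hours, but 20 minutes leaves little time for synthesis or degradation, and AKT recruited to the plasma membrane is still extracted by RIPA.

Total AKT does not report how much PRAS40 or GSK3β is present, so loss of either protein could in principle mimic dephosphorylation. However, neither is likely to halve in 20 minutes, and actin would have exactly the same limitation. Different AKT levels in NOZ and GBC-SD are also harmless, because each line is compared with its own DMSO control.

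Detection raises no obstacle either. The antibody is linear at this load, which is often untrue of actin at 20 µg. AKT runs near 60 kDa, clear of PRAS40 at about 40 kDa and GSK3β at about 46 kDa, and is read in a separate channel. The 25 µM dose may affect other kinases, which matters for attributing sites in the eventual phosphoproteomics, but a fall in two established AKT substrates is adequate evidence that the stock works. Other kinases can also sustain GSK3β phosphorylation in serum, but no choice of loading control would change that.

It is therefore very unlikely that three weeks of waiting would improve the decision. Normalize to total AKT and run the pilot this week as designed.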